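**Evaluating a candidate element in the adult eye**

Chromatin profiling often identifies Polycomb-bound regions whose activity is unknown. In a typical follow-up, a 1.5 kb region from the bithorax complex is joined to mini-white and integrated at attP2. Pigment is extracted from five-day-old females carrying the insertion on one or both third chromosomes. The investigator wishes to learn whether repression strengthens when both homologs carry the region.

Interpretation requires a fragment-free reporter at attP2, assayed in matching females. Two copies of mini-white can produce much more than double the pigment of one, and the increase varies among landing sites. A twofold rise in the test line may thus conceal substantial pairing-sensitive silencing (PSS). Because baselines are sparsely documented, each must be measured.

PSS score = (test heterozygote / test homozygote) / (control heterozygote / control homozygote).

Values exceeding 1 by clearly more than the combined measurement uncertainty indicate PSS. Values around 1 indicate little or none at that location.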